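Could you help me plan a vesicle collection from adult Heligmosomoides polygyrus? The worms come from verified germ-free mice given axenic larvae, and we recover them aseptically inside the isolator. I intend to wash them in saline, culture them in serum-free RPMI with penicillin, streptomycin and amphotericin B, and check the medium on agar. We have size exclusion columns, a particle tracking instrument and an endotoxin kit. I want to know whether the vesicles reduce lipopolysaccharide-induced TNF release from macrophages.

Your plan is suitable. Worms taken from an ordinary gut can bring along mycoplasma, which survives those three drugs, goes unseen on routine agar and collects with vesicles. Such cultures call for ciprofloxacin and a specific test of every harvest. Your larvae and their hosts are germ-free, however, so there is no gut flora to carry over. Go ahead with the usual procedure.

1. Wash the worms in several changes of sterile 0.9% saline at 37 °C until host debris is gone, maintaining aseptic handling throughout.
2. Culture them in serum-free RPMI with 100 U/mL penicillin, 100 µg/mL streptomycin and your usual amphotericin B dose. Incubate a flask of worm-free medium alongside them.
3. Collect and replace the medium daily. Plate a sample of each harvest to catch handling contamination, and discard any harvest that gives growth.
4. Inspect motility daily and stop before the worms deteriorate, since dying tissue sheds debris. Confirm that vesicles from different days have similar activity before you routinely pool them.
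5. Spin out eggs and debris, concentrate the medium and run it through your columns. Process the worm-free medium identically, and save vesicle-depleted fractions.
6. Count the preparation and report the result as particles, because some of the objects will not be vesicles.
7. Measure endotoxin in the final stock, as reagents and labware can introduce it. Exposure equals the stock concentration multiplied by the fraction of well volume added. For example, 10 µL of a 1 EU/mL stock in a final 200 µL gives 0.05 EU/mL.
8. Compare TNF after lipopolysaccharide stimulation with and without vesicles. Include untreated cells, vesicle-only wells, vesicle-depleted fractions and processed worm-free medium, and check cell viability.

If TNF falls with vesicles but not with the control preparations, and the cells remain healthy, you can attribute the suppression to the vesicle fraction.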